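# When to study mice after inducible deletion of a kidney transporter

After inducible deletion in mouse kidney tubules with Pax8-rtTA/LC1, the amino acid transporter LAT4 disappears much later than its mRNA, especially in cortex. Two weeks after starting doxycycline, expect about two thirds of cortical protein to remain even though the mRNA is nearly gone. Testing function then risks underestimating the defect. Slow protein turnover is a possible explanation, but has not been shown.

For LAT4, study adults five weeks after starting induction, with a booster, and expect about 90% protein loss in cortex. Starting at eight weeks of age, give knockouts and control littermates 2 mg/mL doxycycline in 2% sucrose drinking water for ten days, replacing it every two to three days. Give doxycycline again on days 28–30. Keep both the booster and the wait, since their separate contributions are not established.

Medulla loses the protein sooner, so measure cortex on its own. A workable approach is to separate the two, immunoblot membrane fractions and normalize to β-actin. Protein loss is one minus the knockout-to-control signal ratio. Co-staining sections for your target and B0AT1 shows what remains in proximal tubules.

At your planned study time, measure mRNA and protein in the same cortex samples from a few knockouts and controls.

- If both are down about 90%, proceed.
- If only mRNA is, retest two to three weeks later.
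- If both remain high, check recombination and repeat induction.
- If you cannot check, use five weeks with the booster.

Even after good depletion in adults, a normal diet can reveal little beyond a roughly threefold rise in urinary methionine. Include a high-protein challenge, using isocaloric 18% and 40% casein diets with at least a week of adaptation. On high protein, expect a broader defect, with increases of up to about twentyfold over controls on the same diet. That pattern applies to mice induced at four weeks of age and may not reflect diet alone, so match induction age across your groups. Measure the full urinary amino acid panel, because amino acids that LAT4 does not carry also rise.

The lag also occurs after induction at weaning and with tamoxifen-induced Rosa26-CreERT2, which gives only partial deletion in kidney. It is not established whether other renal transporters lag, or whether adults are ready between two and five weeks. The usual short wait is right for LAT4 in small intestine, where the protein is almost gone ten days after starting tamoxifen. In kidney, set the study date by protein loss in cortex.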